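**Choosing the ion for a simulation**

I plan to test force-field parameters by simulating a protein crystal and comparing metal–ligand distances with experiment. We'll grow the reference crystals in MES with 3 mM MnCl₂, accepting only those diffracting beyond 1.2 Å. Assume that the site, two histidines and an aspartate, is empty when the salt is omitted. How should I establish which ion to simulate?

**Best answer**

Most people would ask whether the distances will be precise enough, but your resolution cutoff should take care of that.

I'd look at the fact that your only evidence of identity is a response to something added. That shows what triggers binding, while leaving room for an unlisted substance to make up much of what binds, especially if the additive is loosely held.

For Mn²⁺ on these ligands, background zinc may be that substance, probably because its affinity is higher. Zinc bonds are generally shorter, so a mixture would give shortened average distances, and you might reject perfectly good manganese parameters.

Even a strong jump at the manganese edge is compatible with a site that is mostly zinc, so measure both. Take emission spectra near 12 keV, with and without MnCl₂, to find any further candidates. Then collect low-dose anomalous pairs from a single crystal at 6.50/6.60 keV, 9.60/9.70 keV and across each further candidate's edge. Compare sulfur-normalized peaks, since heights in σ depend on each dataset's noise. Use the site as a manganese benchmark only if good data show a jump for manganese and none for the others.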